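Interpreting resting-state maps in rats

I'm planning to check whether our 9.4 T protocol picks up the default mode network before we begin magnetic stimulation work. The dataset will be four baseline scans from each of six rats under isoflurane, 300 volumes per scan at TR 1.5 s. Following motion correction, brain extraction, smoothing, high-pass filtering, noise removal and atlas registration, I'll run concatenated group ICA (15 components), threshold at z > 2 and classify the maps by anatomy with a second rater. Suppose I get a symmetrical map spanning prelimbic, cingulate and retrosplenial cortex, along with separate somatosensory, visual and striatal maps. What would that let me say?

I'd start with whether 15 components is enough. The number controls how finely ICA divides the data: too few can merge networks, while many can split the default mode network into anterior and posterior pieces. For that to undermine this result, I'd expect the candidate map to be a broad mixture of unrelated systems. Instead, it links prelimbic, cingulate and retrosplenial cortex, the recognised midline core of the rat network, while somatosensory, visual and striatal signals separate out. Fifteen is a reasonable choice for networks at that scale. It might omit hippocampal or parietal parts, but that affects the boundaries more than the identification.

Then I wonder whether a midline map could be vascular or a product of isoflurane. The sagittal sinus runs close by, and deep anaesthesia can produce widespread cortical synchrony. A venous component, though, should hug the dorsal surface and follow the vessel, and a global fluctuation should cover much of the cortex. A map reaching into prelimbic grey matter after noise removal, alongside distinct sensory and striatal networks, fits neither well. A look at the coronal slices and the component's low-frequency spectrum would be enough to check this, and z > 2 is adequate for displaying a map that is being identified by anatomy.

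So I'd say your 9.4 T protocol detects the rat default mode network at group level under isoflurane, along with other expected resting-state networks. I'd describe it as anatomically consistent with that network, since the map alone doesn't establish its cognitive role or show that it appears equally strongly in every scan. That answers your feasibility question and supports going ahead with the stimulation work. You can also use dual regression on the four baselines per rat to estimate the session-to-session variation against which a stimulation effect will be measured.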